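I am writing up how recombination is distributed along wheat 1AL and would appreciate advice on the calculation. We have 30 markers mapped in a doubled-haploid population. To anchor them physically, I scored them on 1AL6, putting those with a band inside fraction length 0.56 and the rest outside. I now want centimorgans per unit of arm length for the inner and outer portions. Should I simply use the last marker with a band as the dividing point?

Re-anchor the markers with 1AL3 (0.61) and 1AL1 (0.17) before calculating anything. Line 1AL6 keeps some sequences from the outer 39% of the arm, and PCR detects them wherever they now reside. Your last positive marker could be far distal, which would credit outer crossovers to the inner portion and inflate its rate.

First sort the three lines by breakpoint and confirm that whatever a longer arm lacks, shorter arms also lack. Include several known distal markers at different positions. Exclude any line that reproducibly fails for several markers. Reports on 1AL6 are limited, so this also tests your particular seed.

Next, place markers found in both 1AL1 and 1AL3 at 0–0.17, those found only in 1AL3 at 0.17–0.61, and those found in neither at 0.61–1.00. Check that these bins broadly follow your linkage order.

Finally, divide each bin's genetic length by 0.17, 0.44 or 0.39, respectively. Give ranges, because each breakpoint falls somewhere between two markers. Until 1AL3 is scored, leave the rates unreported.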